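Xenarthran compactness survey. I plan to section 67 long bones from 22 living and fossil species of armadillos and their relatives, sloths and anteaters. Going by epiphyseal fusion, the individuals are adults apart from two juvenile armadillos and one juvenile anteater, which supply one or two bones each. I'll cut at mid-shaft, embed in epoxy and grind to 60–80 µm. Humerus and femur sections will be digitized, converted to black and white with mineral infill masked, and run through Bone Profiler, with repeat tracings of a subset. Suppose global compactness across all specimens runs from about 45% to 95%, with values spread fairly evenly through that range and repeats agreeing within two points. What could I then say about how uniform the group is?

Suppose the survey reported wide variation and the group was really uniform. Repeat tracings would not have exposed the error, because they test how consistently a section is read, and cannot test whether that section represents adult bone or has been interpreted correctly. The fault would have to lie in sampling or in a repeatable bias.

The juveniles are one candidate, since growing bone can differ in porosity and cortical thickness. However, three individuals supply only three to six of the 67 bones, and no more than six of the humeri and femora analysed. They could stretch the ends of an otherwise tight cluster, but they could not fill a 50-point range evenly. Even if they held the most extreme values, the remaining adults would still be widely spread.

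Fossil preservation is another candidate. Infill mistaken for bone would raise compactness, while lost trabeculae would lower it, and a second tracing could repeat either mistake. Yet infill is being masked, and bone can usually be distinguished from it by its microstructure at 60–80 µm. Residual errors of a few points are plausible, as a rough estimate, whereas creating this distribution would take errors of tens of points in many sections.

Finally, mid-shaft cuts can cross crests such as the deltopectoral crest or third trochanter, so pooling humeri and femora adds anatomical variation. This could contribute to particular differences between species, but it is real variation in bone structure and is unlikely to generate the whole range.

The sampled xenarthrans are therefore far from uniform in mid-shaft compactness. They span relatively open to almost solid sections, over a range about 25 times the tracing discrepancy, with no single typical value. Showing adults alone and each element separately would make that clear. Whether the variation follows body size, lifestyle or ancestry requires a separate comparison.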